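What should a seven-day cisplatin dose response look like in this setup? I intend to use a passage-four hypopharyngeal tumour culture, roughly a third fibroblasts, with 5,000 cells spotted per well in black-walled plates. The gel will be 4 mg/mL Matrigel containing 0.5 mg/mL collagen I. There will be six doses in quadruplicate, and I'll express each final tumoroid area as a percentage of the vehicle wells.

Best answer: You may not get an interpretable curve, because your measure of growth is also sensitive to mechanical force. Living cells tension the fibres around them, and where the cells are many and the gel is slight, the whole structure can cave in. It becomes smaller without anything having died.

Your fibroblasts probably supply that force, with the collagen both stimulating them and providing handholds. Even at your concentration, you risk contraction and gel damage from about day five, including in the vehicle wells that define 100%. Contraction in treated wells will resemble killing. If high doses happen to disable the fibroblasts, those wells could even finish larger than the controls, suggesting resistance. Replicates won't remove either bias.

For a week-long assay of dense tumour and fibroblast spots, take the collagen out. Halving it isn't a dependable fix, as no safe level has been established. Keep the Matrigel at 4 mg/mL and encourage invasion with a 1:1 mixture of complete Endothelial Cell Growth Medium 2 and conditioned medium from cancer-associated fibroblasts. Use one pooled batch across all doses. Spot onto the set gel, and confirm that vehicle wells remain unretracted through day seven before fitting a curve.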